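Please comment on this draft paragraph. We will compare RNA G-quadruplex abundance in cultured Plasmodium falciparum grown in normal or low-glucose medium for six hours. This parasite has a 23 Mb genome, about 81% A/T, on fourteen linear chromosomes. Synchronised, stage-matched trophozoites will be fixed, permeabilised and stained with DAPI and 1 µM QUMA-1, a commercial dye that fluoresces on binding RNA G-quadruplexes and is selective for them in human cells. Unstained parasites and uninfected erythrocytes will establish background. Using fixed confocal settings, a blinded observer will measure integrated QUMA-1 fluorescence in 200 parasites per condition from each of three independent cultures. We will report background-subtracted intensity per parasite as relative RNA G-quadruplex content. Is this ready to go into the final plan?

Let's work out what else could make a parasite brighter. Haemozoin can scatter light and host cells can fluoresce, but the unstained parasites and uninfected erythrocytes give you a reasonable handle on those backgrounds. Stage matching deals with gross developmental differences, and blinding and fixed settings protect the measurement. None of these, however, identifies what the dye binds inside a parasite.

As I understand its chemistry, QUMA-1 is a cationic aromatic dye that lights up when binding restricts its motion. Its selectivity is thus a preference among the binding sites available in human cells. Here you are offering it a genome that is 81% A/T, and the narrow minor grooves of A/T tracts are good sites for many such cations. Your DAPI works in exactly that way. The transcripts will also be A/U-rich, with comparatively few guanine runs, so the intended target may be scarce just where a competing one is plentiful. Fourteen linear chromosomes supply G-rich telomeres as well, although 28 ends worry me less than the bulk DNA.

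Would DNA binding just add a constant? I doubt we can assume so. Trophozoites are beginning to replicate their DNA, and six hours of low glucose could slow that even in parasites that look stage-matched. Lower fluorescence could then reproducibly mean less DNA. Nor would dividing by DAPI rescue it, because the two dyes might compete for the same sites. I cannot say that QUMA-1 does bind this DNA, but it is a substantial risk that your controls cannot detect.

So I would hold the paragraph until you have run a small specificity pilot in both media. Compare mock, RNase and DNase treatment of fixed parasites, imaging QUMA-1 before adding DAPI and confirming that digestion worked. If the signal requires RNA and survives DNA removal, check that an unlabelled quadruplex ligand displaces it, since ordinary RNA could also bind the dye. Only signal that passes both tests should be reported as relative RNA G-quadruplex content.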